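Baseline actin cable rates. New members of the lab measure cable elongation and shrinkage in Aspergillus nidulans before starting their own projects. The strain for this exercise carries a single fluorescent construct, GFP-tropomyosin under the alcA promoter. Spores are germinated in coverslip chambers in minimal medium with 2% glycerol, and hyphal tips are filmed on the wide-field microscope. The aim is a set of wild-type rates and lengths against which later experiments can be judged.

1. Confirm the marker in the strain record. When alcA drives Lifeact, glycerol yields enough of it to stabilize cables and slow elongation about sixfold, and expression must be lowered with 2% threonine plus 0.01% glucose. This strain carries only GFP-tropomyosin, so that concern does not apply.

2. Grow it overnight at 28°C in the usual 2% glycerol medium, which gives roughly native tropomyosin expression. The threonine and glucose mixture would leave you without clear cables, and threonine alone would roughly halve elongation.

3. Image in the growth medium to keep expression steady. Take a frame every 100–200 ms for 30–60 s, because cables change within seconds.

4. Follow only cables that remain in focus, since one leaving the focal plane can seem to shorten. Divide length change by elapsed time, separately for elongation and shrinkage, and note the length just before disassembly.

5. Check for normally shaped tips, lengths of about 2–5 µm and rates of roughly 0.4–0.6 µm/s, which are typical of healthy cables. Then enter your values as the baseline.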